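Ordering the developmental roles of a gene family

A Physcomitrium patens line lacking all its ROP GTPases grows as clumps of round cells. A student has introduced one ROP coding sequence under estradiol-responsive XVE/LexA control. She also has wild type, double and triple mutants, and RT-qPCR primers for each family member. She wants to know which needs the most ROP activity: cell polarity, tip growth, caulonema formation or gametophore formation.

Put most of the plates below 1 nM β-estradiol. The whole passage from null to nearly normal growth can fit there, with a doubling of dose separating developmental states. A series of 0, 1, 10 and 100 nM could therefore show everything returning together.

1. Prepare nine plates with equal solvent: 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM. The low range rests on one construct in one laboratory, so recalibrate for each gene and insertion site.

2. Preculture on about 1 nM estradiol, because ROP-null tissue does not yield protoplasts. Regenerate protoplasts for two days and transfer them to the series. Confirm that solvent-only colonies revert to the null form and that wild type is unaffected by the doses.

3. At five days, score cell shape, subapical cell length and caulonema frequency. Move colonies to ammonium-free medium at the same doses and score gametophores at four weeks. Add liquid cultures if possible, since rudimentary gametophores may form there at lower doses.

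4. Compare 5 nM with 1 µM before declaring a plateau or failed rescue, as some lines need far more inducer. If 1 µM adds expression or rescue, titrate between 1 nM and 1 µM. Recentre on any displaced transition with twofold steps.

5. Calculate the fraction restored as transgene transcript abundance divided by the summed wild-type abundance of all family members. It may level off well below one. Check it before blaming poor growth on weak induction, because a large excess also depolarizes cells.

6. Compare the colonies with the double and triple mutants. Surplus caulonemata can indicate incomplete rescue.

7. Rank the processes by the lowest dose at which each appears. Let phenotype locate these thresholds, since RT-qPCR near its detection limit may not distinguish visibly different cultures.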